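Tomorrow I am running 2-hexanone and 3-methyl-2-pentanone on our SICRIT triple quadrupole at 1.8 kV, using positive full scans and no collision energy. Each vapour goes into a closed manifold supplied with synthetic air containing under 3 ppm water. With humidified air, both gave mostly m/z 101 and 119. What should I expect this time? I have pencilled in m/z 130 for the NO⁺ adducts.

Expect mostly fragments, with little 101 or 130. Although NO⁺ will be present, your leading reagent is likely to be m/z 29, tentatively N₂H⁺. Protonation then liberates PA(ketone) − PA(N₂), the difference in proton affinities, or roughly 320–350 kJ/mol. Hydronium liberates only 120–150. The extra energy should split 2-hexanone mainly into 45 and 55, while the branched isomer may favour 59, 41 or 43. Start scanning at m/z 10 to see the reagent. Then test this inferred mechanism by dissociating 101 from humid gas near 20 V in argon, which should give similar major fragments.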